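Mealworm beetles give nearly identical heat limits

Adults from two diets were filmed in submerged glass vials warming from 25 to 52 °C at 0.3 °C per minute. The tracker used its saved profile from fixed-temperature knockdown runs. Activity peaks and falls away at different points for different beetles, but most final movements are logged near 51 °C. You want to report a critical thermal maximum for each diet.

The likely cause is false detection after coma. A noise threshold from fixed-temperature runs may be too low for a warming bath, where bubbles or flicker can affect many vials together. At this ramp rate, a signal ten minutes late adds 3 °C. A profile that scores static knockdown early can still score a ramp late.

To confirm the cause, open the videos at the logged endpoints and see whether the beetles actually move. Check also whether the cluster coincides with the end of recording.

To fix it, film dead beetles from 25 to 52 °C and find their highest activity in any 15-second bin. Subtract that from each live beetle's bins, treating negative results as zero. Compare the new endpoints with manual scores from both diets, and test whether the discrepancy depends on diet. Last midline crossing and total distance moved may reveal further diet effects.

Do not subtract a fixed number of degrees. This bias has not been characterised across rigs, so its size must be measured on yours.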